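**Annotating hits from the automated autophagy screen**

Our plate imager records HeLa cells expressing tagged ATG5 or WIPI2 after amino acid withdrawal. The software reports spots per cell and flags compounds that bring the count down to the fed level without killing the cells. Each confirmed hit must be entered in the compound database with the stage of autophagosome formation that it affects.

Most people would first lower the detection threshold and, finding nothing, enter "recruitment inhibitor." However, the software detects only local brightness. Protein dispersed over many tiny membranes can score zero even when more of it is bound than before. Enter "no detectable puncta" until you have completed these steps.

1. Prepare fed, starved plus vehicle, and starved plus compound dishes. Keep the screen's cell line, dose and timing so that blots and images describe the same state.
2. Homogenize in cold sucrose buffer without detergent, which would dissolve membranes. Clear debris twice at 1,600 × g for 15 minutes, reserve some lysate, and pellet membranes at 137,000 × g for 20 minutes.
3. Blot lysate, supernatant and pellet for ATG12–ATG5 and WIPI2. This is the decisive measurement, because it detects association regardless of clustering. The lysate exposes changes in abundance or conjugation.
4. Probe calnexin and GAPDH to verify separation. Calculate (target/calnexin in the treated pellet) ÷ (target/calnexin in the vehicle pellet) within each experiment to correct for membrane recovery.
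5. Measure lipidation of the ATG8 protein LC3 separately, since early proteins can bind without it. Use a 13% gel with 6 M urea and identify LC3-II by its absence from ATG5 knockout cells. Run a time course starting around 30 minutes, with and without concanamycin A, to distinguish production from degradation.
6. Assign the stage from both readouts. Pellet depletion with stable totals supports impaired recruitment or retention. Maintained or increased association with reduced LC3-II suggests a block after binding, at or before lipidation. If neither falls, suspect an assembly defect that spares lipidation.
7. Mark the assignment as provisional, because pellets contain assorted membranes and sometimes aggregates. Flotation tests aggregation, immunoelectron microscopy tests location, and genetic depletion of the suspected target helps exclude side effects.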